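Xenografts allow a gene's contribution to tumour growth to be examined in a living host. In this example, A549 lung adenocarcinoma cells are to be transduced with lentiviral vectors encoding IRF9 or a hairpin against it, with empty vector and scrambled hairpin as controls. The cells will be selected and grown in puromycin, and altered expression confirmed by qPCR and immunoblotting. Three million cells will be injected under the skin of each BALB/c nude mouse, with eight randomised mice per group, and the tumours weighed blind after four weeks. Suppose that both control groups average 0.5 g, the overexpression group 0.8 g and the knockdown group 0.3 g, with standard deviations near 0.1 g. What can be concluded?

The obvious reading is that IRF9 promotes the growth of these tumours. Raising its expression increased tumour weight by 60%, and lowering it reduced weight by 40%. With eight mice per group and standard deviations near 0.1 g, the standard error of each difference is about 0.05 g. The gain of 0.3 g and the loss of 0.2 g are therefore roughly six and four standard errors, well beyond ordinary variation between animals.

One might wonder whether the altered expression lasts for four weeks in mice, where there is no puromycin to maintain selection. Lentiviral vectors integrate into the genome and are inherited at each division, so expression usually persists over this period, although some silencing or outgrowth of weakly expressing cells can occur. The direction of that effect matters more. Fading would make the engineered cells more like their controls and shrink the differences in weight. It would not make one group heavier and the other lighter. It could have explained a negative result, but here it would at most mean that the effect has been underestimated. Even if expression had returned to normal by harvest, the weights would still record the growth that took place earlier.

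The first reading holds. Opposite manipulations gave opposite outcomes, each against its own control, supporting the conclusion that IRF9 promotes the growth of subcutaneous A549 tumours in nude mice.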